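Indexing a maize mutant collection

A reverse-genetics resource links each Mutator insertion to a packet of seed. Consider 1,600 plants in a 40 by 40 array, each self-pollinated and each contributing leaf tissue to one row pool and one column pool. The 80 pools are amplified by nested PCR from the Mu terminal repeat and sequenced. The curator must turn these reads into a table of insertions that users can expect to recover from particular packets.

A table restricted to well-covered sites with both junctions would leave out many good alleles. Each junction has its own repeat variant and flank, and a relative efficiency e yields e^n after n cycles. An efficiency of 0.89 leaves about 1% after 40 cycles. Genuine insertions consequently span hundreds-fold in abundance, and perhaps a quarter show only one end. Recovery of any one insertion is reproducible, however, so the evidence to use is its appearance in two independent samples.

1. Collect row and column leaves from opposite sides of each plant, preferably in transposition-inactive material. Agreement between samples of the same tissue cannot exclude somatic sectors.
2. Authenticate reads by the transposon bases beyond the primer, and require alignment to begin near the junction.
3. Shift reverse-read starts eight bases left to allow for the nine-base duplication. Add the two ends together, keeping sites where only one appears.
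4. Allow up to four equally good alignments per read. Select each insertion's best-supported location and flag ties.
5. Join positions within about three bases only if they share pools, since separate insertions can be adjacent.
6. Multiply each count by the mean pool total divided by its pool's total. Derive a low floor from background in unrelated pools, never from other insertions' abundance.
7. Call sites that clear the floor in exactly one row and one column. The two counts are usually similar, but tenfold differences occur.
8. Record single-axis sites as probably somatic and ubiquitous sites as ancestral. Those in several rows and columns are shared germinal insertions that need further genotyping.

Row counts plotted against column counts should correlate, and calls should spread evenly over pools. An excess of single-axis sites suggests an active plant, so inspect calls where such pools cross. Measure end bias locally, as low-cycle or capture libraries may differ. Finally, verify inheritance in progeny, including weak and one-ended calls.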